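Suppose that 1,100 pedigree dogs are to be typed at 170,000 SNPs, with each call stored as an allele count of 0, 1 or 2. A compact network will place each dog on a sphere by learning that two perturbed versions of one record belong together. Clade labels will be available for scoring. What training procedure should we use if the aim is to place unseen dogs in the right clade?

A quick design would perturb the records only by masking, and would misplace about four times as many unseen dogs as one that flips alleles. Lifting the masking ceiling from 0.5 to 0.99 would not rescue it.

To build the alternative, start from inheritance. A dog receives one allele from each parent, and its call counts the copies of one variant. Changing a single allele must therefore send 0 or 2 to 1. In a heterozygote either allele could change, so 1 goes to 0 or 2 with equal odds. This defines a flip.

Clades arise through shared descent, which shifts allele frequencies at many markers, so the evidence for a clade is spread across the panel. That makes altering individual calls reasonable, but does not explain why flipping wins. The cause is unknown, although a stronger disturbance might limit overfitting.

For each version, sample a flip rate and a mask rate afresh, uniformly from near zero to 0.99. Such extreme flipping is tolerated, though not known to be necessary. Flip first, mask as a supplement, and one-hot encode the three genotypes plus missing. Pass the result through two convolutional and three dense layers to a three-dimensional output scaled to unit length.

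Two versions of one dog supply the anchor a and positive p, while other dogs supply negatives n. For each triple, subtract (a+p+2n)/4 from all three vectors and divide them by the largest resulting length. Minimize log(1 + Σ[exp(a·n − a·p) − exp(−2)]), with the sum running over negatives.

Finally, fit the network with masks alone, flips alone and both, across several seeds. Label reserved dogs from their three nearest training neighbors. Retain flipping as the principal perturbation if it outperforms masking by more than the scatter among seeds, and otherwise take the option that places your dogs best.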